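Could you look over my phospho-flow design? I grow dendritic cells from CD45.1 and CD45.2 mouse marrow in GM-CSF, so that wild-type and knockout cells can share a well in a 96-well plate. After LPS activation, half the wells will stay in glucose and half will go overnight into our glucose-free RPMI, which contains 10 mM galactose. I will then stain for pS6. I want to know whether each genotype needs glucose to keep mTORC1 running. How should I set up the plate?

Your plate most needs wells in which glucose is reduced and no other sugar is supplied. On galactose, activated dendritic cells stop producing nitric oxide and recover enough respiration to leave AMPK off. Their pS6 can stay bright, making a glucose-dependent population look independent. This happens in the culture, so it affects a cytometer just as it does a blot.

1. Give all wells LPS in normal medium for 8 hours, since the start of activation relies on glycolysis.
2. Prepare sugar-free RPMI with dialysed serum, and add glucose to 10, 5, 2, 1 or 0 mM. Do not use your galactose stock medium as the diluent.
3. Prepare three comparison media containing 10 mM galactose, 10 mM of both sugars, or 10 mM glucose with 20 nM rapamycin. The mixture of sugars should behave like glucose alone.
4. Wash the cells, add the media, and incubate for about 20 hours.
5. Apply a fixable viability dye, fix promptly, permeabilise, and stain for pS6 and your identifying markers. Keep glucose out of the handling buffers.
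6. Gate live single cells of each genotype and record median pS6 fluorescence. Calculate the remaining signal as (test − rapamycin) / (10 mM glucose − rapamycin), using that genotype's own controls.
7. Blot parallel, unmixed cultures for pACC, pS6K and HIF1α.

Judge each genotype from its glucose curve. In wild-type cells, expect low glucose to raise pACC and sharply reduce pS6, while galactose leaves both near control levels. HIF1α should vanish under either treatment, so it cannot stand in for mTORC1.

This pattern is known from qualitative blots about a day after activation, and your knockout may differ. If it respires poorly, AMPK could switch on even in galactose, which its pACC blot would reveal.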